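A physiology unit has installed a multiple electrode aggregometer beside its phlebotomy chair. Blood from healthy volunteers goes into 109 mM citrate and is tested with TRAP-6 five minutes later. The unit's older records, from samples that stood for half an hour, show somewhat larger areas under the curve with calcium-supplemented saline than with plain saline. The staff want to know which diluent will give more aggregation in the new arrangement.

The reading reflects platelets accumulating on electrodes, which depends on both the diluent and the time since collection. Write the early response as A = R × f, where R is the response at 30 minutes and f is the fraction available at five.

Calcium wins early only if R(calcium) × f(calcium) exceeds R(saline) × f(saline), so

R(calcium)/R(saline) > f(saline)/f(calcium).

The older records supply only the left side, typically around 1.1. Choosing calcium from them assumes equal fractions. For TRAP, however, f is about 1 with plain saline and about 0.7 with 3 mM CaCl₂. The right side is therefore about 1.4, and the inequality fails. Calcium should yield roughly 1.1 × 0.7, or four fifths, of the saline response.

Use plain 154 mM NaCl at five minutes, and reserve calcium for blood aged 30 to 120 minutes.

These fractions are empirical and thinly supported, and the crossover time is unknown. Check them by splitting several donors' samples between both diluents at both times, then calculating each time's mean paired difference and confidence interval.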